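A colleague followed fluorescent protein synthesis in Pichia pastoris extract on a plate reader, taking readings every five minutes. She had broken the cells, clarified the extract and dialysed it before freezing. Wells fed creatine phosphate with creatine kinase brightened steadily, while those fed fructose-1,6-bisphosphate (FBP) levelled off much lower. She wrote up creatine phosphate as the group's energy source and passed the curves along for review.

Most people would first add NAD and phosphate to the weak wells, then abandon FBP if nothing changed. That would not settle the matter. Creatine phosphate arrives with its own enzyme, whereas FBP needs the extract's glycolysis. Dialysis probably removes small molecules that glycolysis requires, and those supplements do not appear to replace them.

She should remake the extract, dialyse half and leave half merely clarified. Both energy sources should then be run in both halves, starting at 20 mM with 35% extract, using the same reporter and no-template controls. In undesalted Pichia extract the order can reverse, with FBP yielding about twice as much as creatine phosphate. Added NAD can lower yield there, so she should include it only if a separate test shows a benefit.

The evidence for this advantage is thin, so she should tune each source separately, especially for magnesium, and repeat with independent extracts. If undialysed extract with FBP matches or beats her best creatine phosphate reaction, the group can drop both the dialysis and the purchased kinase.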